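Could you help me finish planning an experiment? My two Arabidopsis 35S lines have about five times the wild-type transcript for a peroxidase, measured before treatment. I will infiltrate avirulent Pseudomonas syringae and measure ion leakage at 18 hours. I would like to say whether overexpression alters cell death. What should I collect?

Your transcript signal sums transgene and native output, and infection can shift both. The 35S contribution may sink, hold or grow within a day, while native induction can erase your fivefold lead. Labs disagree for unknown reasons, so check your own lines.

At 18 hours, split infiltrated leaves between leakage and expression assays, including wild type and mocks. Measure total peroxidase transcript and protein against infection-stable references. Divide each infected line's level by its mock level to see the change, and by infected wild type to establish whether it still overexpresses.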